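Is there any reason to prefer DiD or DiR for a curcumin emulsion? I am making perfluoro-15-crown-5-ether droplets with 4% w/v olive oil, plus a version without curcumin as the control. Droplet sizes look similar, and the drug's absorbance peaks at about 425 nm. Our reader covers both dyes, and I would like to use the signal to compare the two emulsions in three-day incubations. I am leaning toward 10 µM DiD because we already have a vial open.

Try DiR first, and expect DiD to be dimmer in your curcumin emulsion than in the control. In a cell experiment, that could look like reduced uptake.

Both dyes seem safe on a spectral chart, but separation rules out only direct absorption and resonance energy transfer. Drug and dye occupy a thin layer of oil and cosolvent, where concentrations can be around tenfold above nominal. In these droplets curcumin lowers DiD's signal, while its close homologue DiR is essentially unaffected. The mechanism is unsettled and the evidence is sparse, so measure the effect in your recipe.

1. For each dye, prepare emulsions with and without curcumin in independent batches. Keep oil, cosolvent and processing identical, since extra oil alone can brighten DiD.

2. Resuspend them and plate triplicates neat and at 1:2, 1:4, 1:8 and 1:16 in water. Read DiD at 644/665 nm and DiR at 750/780 nm, holding the gain fixed for each dye.

3. Work out R = (loaded − blank)/(control − blank) at every dilution. This is the number that matters most. A straight dilution curve does not show compatibility, because the droplets survive dilution with drug and dye still together.

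4. Pick a dye whose R is 1 within your batch-to-batch scatter. If neither qualifies, build a separate calibration for each emulsion.

5. Test fading separately by holding aliquots at 37 °C for 72 hours. Read them on the same day as refrigerated aliquots and calculate percent loss = 100 × (1 − warmed/refrigerated). Either dye can fade. Medium-chain triglyceride in place of olive oil may reduce DiR's loss, but do not expect it to stop it.

6. Check settling by comparing top-layer droplet size and fluorine NMR signal before and after resuspension.

Redo the paired readings after any change in composition, including an oil swap. The ranking may differ with another drug or carrier, or once the droplets are inside cells.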